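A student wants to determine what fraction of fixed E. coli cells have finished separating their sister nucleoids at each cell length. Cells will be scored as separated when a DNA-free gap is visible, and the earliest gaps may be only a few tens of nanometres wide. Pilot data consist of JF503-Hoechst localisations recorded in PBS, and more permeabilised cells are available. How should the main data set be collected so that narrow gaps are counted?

Each bound probe delivers N photons per frame, giving a position error σ ∝ 1/√N. This error scatters localisations into narrow gaps, hiding them. Binding provides the blinking, but buffer still affects N, so σ(new)/σ(PBS) ≈ √[N(PBS)/N(new)]. Tris with cysteamine (MEA) effectively doubles this probe's signal, making that ratio about 0.7, while binding times remain similar despite the thiol. Therefore replace PBS with fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl at pH 8.0. Confirm the gain on the same cells, using unmerged localisations, before scoring gaps.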